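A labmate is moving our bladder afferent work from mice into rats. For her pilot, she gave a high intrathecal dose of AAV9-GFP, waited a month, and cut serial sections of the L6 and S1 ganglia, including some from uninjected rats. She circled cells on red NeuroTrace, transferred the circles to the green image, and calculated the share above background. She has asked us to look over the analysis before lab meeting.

The weak point is that a neuron had to retain NeuroTrace staining to be circled. In mice, heavy intrathecal dosing can leave very green neurons unstained and cause others to be replaced by satellite cell nodules. How much this applies to her rats is uncertain, but her slides can answer that.

She should keep her N circles and their P positives, code the files, and examine the green images at an exposure that leaves nuclei visible. Any uncircled, nucleated cell with neuronal size and shape counts toward A if it exceeds the same threshold, set on uninjected tissue. Uncertain profiles get their own tally. Each rat then has a revised estimate, 100 × (P + A)/(N + A), to present beside the original. This is a logical correction that has not been formally tested.

Recounting cannot recover dead cells, so she also needs blinded hematoxylin and eosin grades on neighboring sections, running from no lesions through extra mononuclear cells to nodules. Damage would mean that her percentage refers to survivors. Healthy tissue with almost no additions would justify her original analysis.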